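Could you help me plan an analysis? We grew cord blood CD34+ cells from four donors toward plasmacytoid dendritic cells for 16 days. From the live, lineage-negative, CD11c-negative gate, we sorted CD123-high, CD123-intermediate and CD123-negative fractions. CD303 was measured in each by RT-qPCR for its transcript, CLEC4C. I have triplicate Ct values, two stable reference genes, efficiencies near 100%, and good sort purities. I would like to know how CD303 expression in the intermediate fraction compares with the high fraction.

A standard relative expression analysis will do. CD303 on CD123-intermediate cells becomes doubtful when it is measured by antibody staining, because those cells can retain the reagent nonspecifically, probably through CD64. Such staining calls for human IgG combined with an Fc blocker. You measured the transcript and used no CD303 antibody to define the fractions, so that binding cannot have produced your signal.

1. Confirm that the no-template and no-reverse-transcriptase wells are clean, and average the technical replicates.
2. For each fraction, subtract the mean reference gene Ct from the CLEC4C Ct to obtain ΔCt.
3. Subtract the same donor's CD123-high ΔCt to obtain ΔΔCt. Relative expression is 2^(−ΔΔCt).
4. Plot each donor separately, with the CD123-negative fraction as a baseline. Mark reactions that fail to amplify as below detection.
5. Estimate the paired difference and its confidence interval on the ΔCt scale, treating donors as the replicates.

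Report the result as average CLEC4C mRNA in each fraction. There is no need to repeat the sort with additional blockers.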